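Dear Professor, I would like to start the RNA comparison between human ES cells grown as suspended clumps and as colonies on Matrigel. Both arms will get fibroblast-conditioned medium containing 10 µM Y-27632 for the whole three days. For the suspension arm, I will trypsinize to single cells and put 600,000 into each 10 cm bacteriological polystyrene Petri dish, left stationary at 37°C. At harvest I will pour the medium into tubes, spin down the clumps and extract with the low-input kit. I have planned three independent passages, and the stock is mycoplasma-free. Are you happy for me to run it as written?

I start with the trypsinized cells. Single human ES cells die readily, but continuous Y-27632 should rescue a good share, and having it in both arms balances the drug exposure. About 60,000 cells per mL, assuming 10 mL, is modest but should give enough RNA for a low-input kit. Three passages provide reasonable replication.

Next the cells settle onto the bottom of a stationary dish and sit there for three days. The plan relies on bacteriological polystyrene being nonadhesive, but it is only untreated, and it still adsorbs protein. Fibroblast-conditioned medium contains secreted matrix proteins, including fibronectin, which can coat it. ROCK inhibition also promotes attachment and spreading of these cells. At roughly 10,000 cells per square centimetre, many will meet that surface before they meet a neighbour, so there is a real risk that they stick instead of clumping. Limited experimental evidence adds that, with conditioned medium and continuous 10 µM Y-27632, most attach and grow as separate cells, their junctions loosened by the inhibitor. The same dishes work for ordinary embryoid bodies, which are seeded densely in unconditioned medium without it.

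Pouring would then leave most healthy cells behind. The low-input kit might still yield RNA from the few floating or dying cells, and all three passages would share that bias. You could mistake their profile for the effect of suspension.

So please do not run it as written. Use ultra-low-attachment aggregation microwells for the suspension arm, which bring the cells together and let you keep the medium matched. Since the inhibitor weakens junctions, confirm in a small trial that free clumps form and persist to day three before collecting RNA.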